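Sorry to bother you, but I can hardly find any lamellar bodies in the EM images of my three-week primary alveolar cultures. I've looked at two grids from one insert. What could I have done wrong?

Quite possibly nothing. My best guess is that few type II cells remain at three weeks, and two grids from one insert could easily miss them. These are the causes I'd consider, likeliest first.

1. The cells have lost their type II character. Primary cells often flatten and lose lamellar bodies within a week or so. Next time, use the lowest passage available, seed densely, keep serum low and fix an early insert at days 3 to 7. For human cells, try 10 ng/mL KGF, 50 nM dexamethasone and 0.1 mM each of 8-bromo-cAMP and IBMX. If yours are human fetal cells air-lifted at confluence, also try 7 to 14 days submerged before lifting, which in a supportive medium can let more type II cells accumulate before air matures them.

2. The sections missed them. A thin section samples very little of the culture, and type II cells often sit in patches. Ask for toluidine blue semithin sections from several regions of your existing block, then thin sections wherever you see plump cells with dark granules.

3. Processing extracted the lipid. Look for cuboidal cells with microvilli and empty vacuoles about 1 µm across, sometimes containing wisps of membrane. If you see those, ask your facility about 2.5% glutaraldehyde followed by 1% osmium tetroxide, with tannic acid or en bloc uranyl acetate and a brief, cold dehydration.

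The quickest first step is to look at your images again. Flat cells without vacuoles suggest the first two causes, while emptied vacuoles suggest the third. Then stain a sister insert for pro-SP-C and either ABCA3 or LAMP3 (add HTII-280 for human fetal cells, where pro-SP-C overcounts). Almost no positive cells means a culture problem, scattered patches point to sampling, and plenty points to processing. If you have live cultures, LysoTracker at 50 to 100 nM for 30 minutes gives a same-day hint, though it also labels lysosomes.

For the next EM run, submit two or three inserts, with a piece of fixed lung processed alongside as a positive control. If you need three-week cultures and the cells still won't hold their phenotype, Matrigel organoids usually maintain type II cells much better.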